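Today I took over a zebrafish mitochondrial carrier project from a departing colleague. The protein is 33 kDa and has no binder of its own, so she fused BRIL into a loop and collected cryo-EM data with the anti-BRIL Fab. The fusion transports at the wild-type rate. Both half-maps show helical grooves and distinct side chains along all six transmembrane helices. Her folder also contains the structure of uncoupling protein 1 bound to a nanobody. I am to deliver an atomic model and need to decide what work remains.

My first question is whether the Fab and carrier move as one body. BRIL junctions can bend despite looking helical in a prediction, and alignment on the Fab then smears the membrane protein. Had I found a sharp Fab beside featureless helices, I would consider grafting the nanobody-binding loop of uncoupling protein 1 and its supporting residues onto the carrier, then enlarging that nanobody with the universal Fab, NabFab.

But all six helices already show side chains in both half-maps. That detail is in the carrier itself, so this fusion is rigid enough. Transport is also intact. A new chimera would cost time and solve nothing.

I will build into the existing map. I will dock a predicted model, establish the register from bulky residues, rebuild each helix and refine in real space. Then I will check geometry, local resolution and agreement between map and model. Side chains without density will be flagged, and I will describe the loop carrying BRIL as engineered, since its shape need not be native.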